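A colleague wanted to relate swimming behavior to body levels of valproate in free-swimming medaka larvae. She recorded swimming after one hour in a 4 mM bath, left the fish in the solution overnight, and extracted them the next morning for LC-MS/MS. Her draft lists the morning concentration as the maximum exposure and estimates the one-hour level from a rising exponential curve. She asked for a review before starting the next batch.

The morning sample cannot be called the maximum, and the one-hour level needs its own measurement. A rising exponential assumes fixed uptake and elimination rate constants, which larvae with functioning livers and kidneys need not have. In week-old zebrafish, valproate may reach just a few percent of the bath at one hour and lose about two thirds of that overnight. Laboratories disagree on this pattern, and medaka may differ, so she should test it directly.

For the next batch, she should collect at 5 and 30 minutes and at 1, 3, 8 and 18 hours, pooling six or more larvae per sample on each of three days. Standards made in medaka homogenate should initially cover tissue levels of 4 to 400 µM. Every pool needs an identical brief wash, and a dip-and-wash control will show whether adhering bath rivals the true signal.

She should pair the swimming data with the one-hour pools and fit a plateau only if one appears. Any drop calls for checking bath concentration, pH, larval health and metabolites before naming a cause.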